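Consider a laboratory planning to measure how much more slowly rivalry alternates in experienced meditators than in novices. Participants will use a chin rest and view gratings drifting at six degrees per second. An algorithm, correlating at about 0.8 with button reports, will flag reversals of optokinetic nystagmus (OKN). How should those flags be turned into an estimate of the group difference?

The flags are one step removed from the events of interest. In any such record, the measured rate M may contain a fraction h of the true rate T, plus a background f, giving M = hT + f. Rates below f/(1 − h) then read high, and those above it read low.

Slow meditators and fast novices would thus be drawn together, understating their difference. OKN rates tend to show this compression despite good correlations. The equation is a plausible interpretation of modest evidence, and requires no selective loss of short percepts.

The laboratory should therefore record OKN during reported rivalry and physical replay, including slow and fast members of both groups. Reference switches are counted between different exclusive percepts, midway through any mixed period. Plotting OKN rate against reference rate gives h as the slope and f as the intercept, with replay revealing whether sloppy button presses have flattened the line.

If the groups share their errors, the estimate is the measured gap divided by h. With h = 0.75, a gap of six becomes eight. If not, each group is corrected separately using T = (M − f)/h. Both raw and corrected values are reported.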